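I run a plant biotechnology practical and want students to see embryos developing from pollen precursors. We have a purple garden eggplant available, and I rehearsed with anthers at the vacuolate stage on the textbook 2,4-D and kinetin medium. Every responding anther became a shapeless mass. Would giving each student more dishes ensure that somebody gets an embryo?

Probably not, because some genotypes make only callus on that medium yet can form embryos within a month on another. Rehearse again using 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with no auxin. Put three sets of 15 anthers on each medium. Incubate for eight days in darkness at 35 °C, then in diffuse light at 25 °C, and count embryos separately from callus. The recipe has been tested only narrowly, so confirm that your variety responds before planning the class around it.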